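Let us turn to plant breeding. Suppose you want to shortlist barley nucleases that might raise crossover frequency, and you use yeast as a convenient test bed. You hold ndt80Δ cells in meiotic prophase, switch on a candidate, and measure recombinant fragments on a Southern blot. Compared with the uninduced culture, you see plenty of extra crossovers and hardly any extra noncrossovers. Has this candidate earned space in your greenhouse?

You cannot tell yet, because an unbiased enzyme can give that picture. Breakage continues during the arrest, feeding noncrossover formation. Your candidate probably intercepts those young intermediates, so subtracting the control removes noncrossovers that the induced cells never made. Let junctions accumulate normally, then stop breakage by anchoring Rec104 outside the nucleus with rapamycin. Wait about an hour, and verify that products plateau without induction. Only then should you switch on the candidate. Divide the subsequent crossover increase by the noncrossover increase. A value near one means no strong preference.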